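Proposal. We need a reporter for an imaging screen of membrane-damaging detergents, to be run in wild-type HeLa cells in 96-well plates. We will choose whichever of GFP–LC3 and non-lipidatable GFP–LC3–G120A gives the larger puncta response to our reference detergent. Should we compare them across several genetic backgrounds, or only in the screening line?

Review. Each probe will work beside a native protein seeking the same sites, which can suppress the weaker probe's signal. Laboratory-made transfer RNAs lose codons to natural ones, probably for want of chemical modifications. Endogenous lipidated LC3 might likewise keep G120A diffuse, which would mislead anyone asking whether lipidation is required. You are asking only which reporter responds better in these cells, and any masking will be equally present in the screen.

Use the screening line alone. Express the reporters separately at similar levels, apply vehicle or reference detergent, and take the one with the larger increase in puncta per cell.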